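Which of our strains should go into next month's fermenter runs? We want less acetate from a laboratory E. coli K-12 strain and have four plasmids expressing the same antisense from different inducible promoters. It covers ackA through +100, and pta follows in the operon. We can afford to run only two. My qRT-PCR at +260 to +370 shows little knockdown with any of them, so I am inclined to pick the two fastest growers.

Hold the selection until you have measured the binding site itself. Antisense can deplete that stretch while sparing downstream RNA, so your current assay could be hiding your best strain. The evidence is limited and conflicting, and E. coli may well degrade the whole transcript. Comparing positions will tell you whether your numbers stand.

Retest random-primed cDNA from DNase-treated RNA with a forward primer near +20, inside the target, and a reverse near +180, outside it. Keeping one outside excludes the antisense and plasmid. Confirm this on chromosome-free plasmid, and check for inducer effects with empty vector. Run your existing pair and a pta pair alongside.

For each amplicon, calculate 2^(−ΔΔCt), using induced minus uninduced values of target-minus-reference Ct. Favour the two adequately growing strains with the least boundary-spanning signal remaining both early and late, since knockdown may fade during fermentation. If pta also falls, any acetate change may involve both genes.

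Should nothing fall, verify antisense induction and rank by acetate kinase activity, because translation may be blocked without RNA loss.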